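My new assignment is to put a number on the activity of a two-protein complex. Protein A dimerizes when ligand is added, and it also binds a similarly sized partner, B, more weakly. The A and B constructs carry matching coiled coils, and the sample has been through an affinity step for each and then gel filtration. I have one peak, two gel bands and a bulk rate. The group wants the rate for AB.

A bulk rate sums every active species, and AA can survive all those steps, possibly making up half my dimers. That estimate is thinly supported, so I'll measure the A:B molar ratio R by calibrated fluorescence. With only AA and AB present, the AB fraction is f = 2/(R + 1). After assaying AA alongside, I can calculate k_AB = [k_obs − (1 − f) × k_AA]/f per dimer, assuming independent contributions. I also want a mutation that disrupts only AA, as replacing EGFR's dimerization arm does while sparing HER2 binding and phosphorylation. Until then, I can report only the preparation's activity.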